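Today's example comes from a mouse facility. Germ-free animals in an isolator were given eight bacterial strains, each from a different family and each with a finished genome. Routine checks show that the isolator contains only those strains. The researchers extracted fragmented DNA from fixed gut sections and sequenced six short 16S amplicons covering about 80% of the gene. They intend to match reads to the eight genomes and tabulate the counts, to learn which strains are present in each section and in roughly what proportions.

Notice that there are only eight possible sources for these reads, and that they belong to eight different families. That settles how we should analyse them.

When does exact identification from short amplicons go wrong? It happens when the candidates include near-identical sequences whose differences lie outside the reads. Unclustered Greengenes is full of them, so six regions make only about 40% of its entries unique, and V4 about a fifth. With such a reference, you would count the unique fraction beforehand and report indistinguishable entries together.

Our mice have no such crowd of candidates. Bacteria from different families differ at many positions in the variable regions, and no close relative is living in the isolator to be confused with any of them. The researchers' plan is sound, and we can carry it out in the ordinary way.

First, take all the 16S copies from each genome and label them by strain. Copies within a genome may differ slightly, but they lead to the same label.

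Second, sort the reads by primer, remove the primers, and filter out poor reads and chimeras.

Third, align each read to this small reference and assign it to the strain it matches closely. Set poor matches aside, and look at the extraction blanks for reagent contamination.

Fourth, tabulate the counts for each region. Divide by each strain's 16S copy number if you want approximate cell proportions, and normalise. Compare the regions before combining them, because a primer mismatch can make a strain look scarce in one amplicon.

Finally, run a known mixture of the eight strains to check detection and amplification bias, as you would for any amplicon assay.

There is no reason to discount these identifications by a rate that describes a huge public database. A good match here names the strain, and the researchers can report it that way.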